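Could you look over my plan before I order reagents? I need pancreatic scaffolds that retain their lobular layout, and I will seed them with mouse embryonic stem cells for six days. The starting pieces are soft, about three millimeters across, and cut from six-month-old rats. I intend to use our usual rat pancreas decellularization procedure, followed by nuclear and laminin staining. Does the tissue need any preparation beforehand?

Your usual procedure is the right starting point, with no pretreatment. Crosslinking with EDC beforehand is useful when the scaffold comes from an embryo or newborn, whose immature matrix may collapse as the cells leave. Your rats are adults, and cutting their tissue small does not change its maturity. Decellularize the pieces normally, check cell clearance, and compare laminin staining with an untreated piece. Then wash thoroughly, equilibrate in medium and seed. Section a few scaffolds afterward, since cells added on top often remain near the surface.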